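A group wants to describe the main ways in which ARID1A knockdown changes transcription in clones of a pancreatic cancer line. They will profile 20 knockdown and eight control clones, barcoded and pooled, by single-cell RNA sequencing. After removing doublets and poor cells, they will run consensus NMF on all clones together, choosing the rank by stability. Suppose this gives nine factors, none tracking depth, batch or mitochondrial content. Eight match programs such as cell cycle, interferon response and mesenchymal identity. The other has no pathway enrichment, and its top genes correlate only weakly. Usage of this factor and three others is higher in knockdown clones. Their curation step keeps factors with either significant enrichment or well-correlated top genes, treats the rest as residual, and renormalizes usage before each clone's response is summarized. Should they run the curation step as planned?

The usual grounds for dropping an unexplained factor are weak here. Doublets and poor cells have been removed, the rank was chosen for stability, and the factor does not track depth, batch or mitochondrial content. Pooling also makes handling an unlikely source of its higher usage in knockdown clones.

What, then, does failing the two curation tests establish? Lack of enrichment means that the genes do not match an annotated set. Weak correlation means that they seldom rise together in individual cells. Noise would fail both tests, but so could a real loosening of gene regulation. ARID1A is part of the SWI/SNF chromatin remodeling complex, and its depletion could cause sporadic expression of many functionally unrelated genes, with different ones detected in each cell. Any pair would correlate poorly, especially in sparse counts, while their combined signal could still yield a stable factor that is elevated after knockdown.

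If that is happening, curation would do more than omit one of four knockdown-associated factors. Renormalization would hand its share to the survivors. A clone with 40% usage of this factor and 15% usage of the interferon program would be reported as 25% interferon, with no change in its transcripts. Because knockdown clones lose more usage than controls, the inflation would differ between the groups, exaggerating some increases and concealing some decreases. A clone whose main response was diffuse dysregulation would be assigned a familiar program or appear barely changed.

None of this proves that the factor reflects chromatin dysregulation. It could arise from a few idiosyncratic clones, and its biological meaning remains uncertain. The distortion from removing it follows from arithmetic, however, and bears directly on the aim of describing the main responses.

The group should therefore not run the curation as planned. They should keep all nine factors and test the idea of sporadic expression directly, because it would change what they report. If each cell turns on a different subset of genes, two cells with equally high usage may have little in common. The factor would then measure how variable transcription has become, and treating its cells as one state would be misleading.

That possibility can be examined in the same data. For each factor, they should calculate how well its highest-usage cells correlate with one another over its top genes, and whether a clone's median usage rises with the spread of its cells in expression space. Interferon provides a coherent benchmark, while refitting after permuting each gene across cells shows what factors with no real coordination look like. Matching depth will guard against dropout posing as diversity, and plotting the knockdown clones individually will expose a trend driven by a few idiosyncratic ones.

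Unusually low similarity, together with a dispersion relationship beyond the shuffled results, would support calling this an axis of transcriptional variability. Until then, its usage should be reported and its meaning left open.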